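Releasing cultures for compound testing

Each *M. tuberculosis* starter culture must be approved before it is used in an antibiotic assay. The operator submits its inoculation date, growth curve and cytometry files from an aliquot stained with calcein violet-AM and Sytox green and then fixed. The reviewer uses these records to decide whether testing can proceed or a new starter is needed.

The aliquot is stained before fixation, and both dyes survive that step. Calcein also loads efficiently, so the release criterion needs no large allowance for processing losses.

1. Compare exponential starters with 90–95% calcein-only and 0–5% Sytox-only. A pass mark of 60–70% would admit ageing cultures.
2. Inspect the live polygon. Unstained cells set its calcein threshold, but its Sytox edge must surround the stained, untreated live cluster, because healthy cells pick up some green background.
3. Require single stains and a dual-stained, heat-killed control. These reveal spillover and locate dead cells.
4. If the reading is still low, look at the date. Expect about 70–80% at one week and 60% at eleven days, with the difference mostly double-positive. Sytox-only stays low and colony counts stay high, so neither establishes freshness.
5. Replace aged starters, since their altered staining could be mistaken for compound activity.
6. Verify the range with fresh cultures and known live/killed mixtures before making it binding, because it derives from one strain in one laboratory.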